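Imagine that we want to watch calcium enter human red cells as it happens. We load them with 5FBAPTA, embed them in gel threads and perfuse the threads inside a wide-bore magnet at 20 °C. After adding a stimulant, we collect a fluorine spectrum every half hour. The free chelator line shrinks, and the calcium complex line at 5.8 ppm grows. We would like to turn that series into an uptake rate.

You might simply plot the growing line as a share of both. But incoming calcium also forms a third species, apparently the chelator complex attached to hemoglobin. At this temperature its line is too broad to see, and perfusion does nothing to change that. Expect to overlook around a third of the chelated calcium, however tidy your curve looks.

So run parallel batches, including unstimulated ones, and harvest them at the start and at later times. Remove the gel, wash in calcium-free saline, and lyse by freezing and thawing. Now take relaxed spectra at 37 °C and look near 7.3 ppm. Keep that hump out of your baseline correction, and count it as calcium-bound.

Add its area to the 5.8 ppm area, then divide by the sum of all three. Multiply by total chelator per liter of cells, found by adding a known amount of the potassium salt. The slope against time is your net flux.

The evidence for the hump's identity is indirect, so test it. Admit calcium with an ionophore, and see whether it grows.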